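Spectral fitting is meant to count a flavoprotein's radicals from the light they absorb. If a binding partner dims the radical, possibly by shielding it, reference spectra from the separate proteins give too low a count. Whenever a fixed ingredient of a model is wrong, the estimated ones shift to cover it.

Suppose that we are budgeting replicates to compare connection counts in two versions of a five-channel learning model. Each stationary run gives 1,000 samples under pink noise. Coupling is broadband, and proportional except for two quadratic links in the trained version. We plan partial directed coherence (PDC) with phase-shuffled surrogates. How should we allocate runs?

The parts match as follows.

- The fixed spectra correspond to PDC's linear equations.
- The dimming corresponds to the quadratic links.
- The radical count corresponds to the connection count.

The direction differs, since PDC can overcount, probably by treating other channels as proxies. Training could seem to add connections, and replication would only make that error more precise.

A few nonlinear links can generate surrogate-approved false edges far beyond themselves. Laboratories report mixed outcomes, so spend the first 100 or so runs per version on known wiring. Check that absent edges appear at about the significance level or less. Analyse these runs with the nonlinear measure PMIME (partial mutual information on mixed embedding) too, remembering that it can fail for band-specific coupling. Then size the comparison using a measure that passes in both versions.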